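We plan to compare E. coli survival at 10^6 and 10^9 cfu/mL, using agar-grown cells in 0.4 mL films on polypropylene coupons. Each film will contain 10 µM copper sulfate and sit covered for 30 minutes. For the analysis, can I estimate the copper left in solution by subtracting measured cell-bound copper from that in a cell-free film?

Your subtraction treats the agent as a closed budget, which can mislead when something keeps topping it up. That may be why, on metallic copper, E. coli can suffer about the same log reduction from 10^5 to 10^9 cfu/mL despite predictions of self-protection. Findings vary between laboratories, so anyone using the metal should check with parallel densities.

Replenishment needs a reservoir, however, and all your copper arrives dissolved, on an inert plastic. Whatever the cells bind is lost from solution, and your denser suspension may well be protected.

Go ahead with the mass balance. Subtract the cell-bound amount from the cell-free total, divide by 0.4 mL, and report that concentration beside the log reduction for each density.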